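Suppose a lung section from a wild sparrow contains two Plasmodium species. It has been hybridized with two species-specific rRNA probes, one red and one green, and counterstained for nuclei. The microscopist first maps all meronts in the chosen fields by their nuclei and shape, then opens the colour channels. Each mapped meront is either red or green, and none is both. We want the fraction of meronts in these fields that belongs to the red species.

The right formula follows from how a meront becomes a count.

1. Let the true numbers of the two species be N₁ and N₂. The quantity we want is N₁/(N₁ + N₂).

2. Each probe labels some fraction of its own species. Call these fractions s₁ and s₂. With specific probes, the red count is A = s₁N₁ and the green count is B = s₂N₂.

3. The usual estimate is therefore A/(A + B) = s₁N₁/(s₁N₁ + s₂N₂). This equals the true share only when s₁ and s₂ are equal. Otherwise, it favours the species that is labelled more readily.

4. Positive controls and cross-reactivity tests do not establish that equality in co-infected tissue. When meronts are found only by their species labels, the missed ones leave no trace in the data. One then needs a total, G, from a genus probe on an adjacent section. Any shortfall, 1 − (A + B)/G, is reported as unassigned, and the red share can only be placed between A/G and 1 − B/G.

5. Here, however, the meronts were mapped before either colour was viewed. Their total, T = N₁ + N₂, owes nothing to the probes. Every one then showed exactly one colour, so A + B = T.

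6. Subtracting the labelled meronts from the total gives (1 − s₁)N₁ + (1 − s₂)N₂ = 0. Neither term can be negative, so both are zero. With both species present, s₁ = s₂ = 1 among the mapped meronts.

7. Substituting into step 3 gives A/(A + B) = N₁/(N₁ + N₂).

The ordinary calculation is thus correct, and no further stain is needed. Divide the red count by the sum of the red and green counts. Report both counts with the result, and allow for variation between fields if the share is to represent the whole lung.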